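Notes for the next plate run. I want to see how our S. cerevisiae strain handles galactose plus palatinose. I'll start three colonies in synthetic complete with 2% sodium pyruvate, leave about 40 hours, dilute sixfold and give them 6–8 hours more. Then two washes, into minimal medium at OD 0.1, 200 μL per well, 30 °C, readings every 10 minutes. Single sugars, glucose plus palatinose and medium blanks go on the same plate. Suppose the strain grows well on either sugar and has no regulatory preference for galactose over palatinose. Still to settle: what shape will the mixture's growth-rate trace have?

Two separate peaks would need one sugar to be used first while use of the other is held back. Without a regulatory preference, the GAL genes and the palatinose transporter and isomaltases can be induced together.

Could the pyruvate pre-culture hold palatinose use back anyway? Pyruvate neither causes glucose repression nor induces either pathway, so the cells start derepressed and primed for neither sugar. The dilution and 6–8 hours in fresh medium should have them growing again, and two washes leave negligible pyruvate. Any remaining adjustment belongs to the initial lag, which the single-sugar wells share, and it gives no reason for a pause several doublings later.

Glucose plus palatinose should show what a real switch looks like, with two peaks and a dip as glucose repression lifts. Any slow, late growth on ethanol would come after the sugars are gone.

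For galactose plus palatinose, I expect one broad growth-rate peak: a lag, a rise as both sugars are used together, and a decline as they run out, with no diauxic dip between them.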